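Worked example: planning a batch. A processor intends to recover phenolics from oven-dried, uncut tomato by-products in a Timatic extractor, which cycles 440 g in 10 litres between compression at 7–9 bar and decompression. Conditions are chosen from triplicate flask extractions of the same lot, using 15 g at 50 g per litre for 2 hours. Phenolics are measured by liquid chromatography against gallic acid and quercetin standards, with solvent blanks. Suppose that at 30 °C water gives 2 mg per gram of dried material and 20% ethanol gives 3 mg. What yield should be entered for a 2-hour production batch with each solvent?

Scaling the flask figures depends on whether the machine offers a similar solvent supply and a similar approach to equilibrium. It holds 44 g per litre against 50 g per litre in the flasks, or about 23 rather than 20 mL per gram. The expected phenolic concentrations are only about 90 to 130 mg per litre, so solvent capacity is unlikely to limit either system, and the extra solvent should improve recovery only slightly.

Pressure cycling could make the machine extract differently from a flask. However, 7–9 bar has a negligible effect on solubility at 30 °C. Its main action is to displace air and move liquid through the material, which matters most when wetting or diffusion is slow. Tomato skins are roughly tens to a hundred micrometres thick, and their cells have already been damaged by processing and drying. With a rough effective diffusivity of 10⁻¹¹ square metres per second, diffusion across 100 micrometres takes around 15 to 20 minutes, compared with the 120 available. Accessible phenolics should therefore be largely extracted in both systems. Intact seeds and cuticle release theirs more slowly, but modest pressure will neither grind seeds nor free bound phenolics. Erasing ethanol's advantage would require a 50% gain specific to water, which is unlikely when both trials use the same uncut lot, temperature and duration.

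Some extract will also remain in the wet solids. At roughly 2 to 4 mL per gram, this amounts to 0.9 to 1.8 litres, or about 10–20% of the batch. That affects collection similarly for both solvents and can be reduced by pressing or rinsing.

The planning entries should be 2 mg per gram for water, giving about 0.88 g per batch, and 3 mg per gram for 20% ethanol, giving about 1.32 g. These are extraction yields, with any undrained liquid accounted for separately if the flask figures were based on total solvent volume.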